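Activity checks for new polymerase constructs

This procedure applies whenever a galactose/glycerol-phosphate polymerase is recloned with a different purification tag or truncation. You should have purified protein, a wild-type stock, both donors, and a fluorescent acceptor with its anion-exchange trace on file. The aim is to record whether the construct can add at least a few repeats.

1. Score short products by 25% PAGE. On anion exchange, galactose shortens retention and glycerol-phosphate lengthens it, so chains five repeats longer can nearly co-elute with acceptor. Never record "inactive" from a stationary peak when both donors were present.
2. Test the gel with known short products, because neighboring lengths may not separate.
3. Combine 25–50 nM enzyme, 50–250 µM acceptor and 5 mM of each donor, timing the reaction from wild type. Low enzyme discourages unprimed chains.
4. Include wild-type, enzyme-free, acceptor-free and single-donor controls to distinguish polymerization from background and single transfers.
5. Quench and add an equal volume of 2 M sucrose so samples sink. Always load unreacted acceptor, because tag and charge affect band position.
6. View fluorescence before Alcian blue and silver staining, which can miss the smallest products.
7. Pass constructs showing an acceptor-dependent ladder or smear beyond the acceptor and single-transfer bands, as this indicates repeated addition.
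8. Reserve HPLC for single-donor tests or longer polymers, whose peaks move. Calibrate other columns or repeats, since the evidence covers one column type and enzyme family.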